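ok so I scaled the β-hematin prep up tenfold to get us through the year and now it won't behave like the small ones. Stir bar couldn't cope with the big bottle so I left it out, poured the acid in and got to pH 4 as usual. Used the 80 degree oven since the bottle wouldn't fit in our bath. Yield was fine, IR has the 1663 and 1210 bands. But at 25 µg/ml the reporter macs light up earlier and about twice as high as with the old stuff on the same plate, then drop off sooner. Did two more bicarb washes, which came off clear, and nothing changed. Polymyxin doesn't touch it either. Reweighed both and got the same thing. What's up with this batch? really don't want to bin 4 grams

Most likely you've made clumped nanocrystals, which fast acid addition, no stirring and hotter annealing all favor. They can activate macrophages harder, sooner and more briefly, probably through more surface per microgram. Your checks argue against free heme, LPS and weighing error, so keep it.

- IR misses size, so compare both batches by SEM. Expect roughly 0.1 µm crystals versus a parasite-like 0.8 to 1 µm, and broader powder XRD peaks.
- Bigger clumps settle onto cells faster. Sonicate both identically and retest, since convergence would implicate aggregation.

Run that retest from 3 to 50 µg/ml with an LDH readout, as the early drop could be cell death. If a lower dose reproduces the old time course, use it as a separately calibrated lot, though nanocrystals may stay faster. Otherwise, redissolve a portion in 0.1 M NaOH and reprecipitate at your original scale, stirring throughout and adding acid dropwise over 20 minutes. Then hold it unstirred at 70 °C for 18 hours, wash, and check by SEM before converting the rest.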